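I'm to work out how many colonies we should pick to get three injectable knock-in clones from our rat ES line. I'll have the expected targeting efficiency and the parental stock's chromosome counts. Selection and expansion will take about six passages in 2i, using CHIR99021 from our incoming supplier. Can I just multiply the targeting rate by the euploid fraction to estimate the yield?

That fraction belongs to cells grown in our old inhibitor. Another supplier's CHIR99021 can leave half or more aneuploid within a few passages, with the same purity label and healthy-looking colonies, so my estimate could be far too generous. Before we change, I'll split an unexposed, karyotyped vial between both products for at least three 48-hour passages and karyotype about 55 metaphases each. I need adequate euploidy and a 95% interval excluding an unacceptable drop. Meanwhile, I'll base the picking estimate on the proven product and run the targeting in it.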